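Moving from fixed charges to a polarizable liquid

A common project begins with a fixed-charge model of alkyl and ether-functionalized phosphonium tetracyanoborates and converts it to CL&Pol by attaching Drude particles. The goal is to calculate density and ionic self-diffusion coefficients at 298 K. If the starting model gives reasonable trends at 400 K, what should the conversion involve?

The conversion should include replacing the usual CHELPG anion charges. When they are carried into the polarizable liquid, the anions tend to gather together and both ions diffuse at a small fraction of the real rate. Good relative trends from the hot parent model do not rule this out. Nor does finding the ether cation faster than the alkyl cation, because that order persists while both are far too slow. One possible explanation is that the potential fit poorly determines the charges on the buried boron and carbon atoms, and that induced dipoles magnify the error.

Derive the anion charges by the atomic dipole moment corrected Hirshfeld (ADCH) method. Expect diffusion to rise roughly four- to sevenfold, bringing it into line with experiment along with the density.

That agreement requires the right Lennard-Jones treatment. If well depths are also weakened between ions of like charge, the ADCH model underestimates density and overshoots diffusion by about an order of magnitude. Therefore adopt ADCH at the outset and confine well-depth scaling to cation–anion pairs.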